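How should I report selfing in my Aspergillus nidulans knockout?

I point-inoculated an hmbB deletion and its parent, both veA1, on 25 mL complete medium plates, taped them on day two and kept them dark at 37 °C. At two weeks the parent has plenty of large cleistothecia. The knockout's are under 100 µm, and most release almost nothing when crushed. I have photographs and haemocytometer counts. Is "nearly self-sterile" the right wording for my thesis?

Regrow it before you write that. Strains lacking hmbB make tiny, almost barren bodies on both taped and ordinary unsealed plates, yet form some full-sized ones on deep, unsealed agar. Your parent fruits either way, so it cannot warn you that yield may be understated several hundredfold.

Pour 40–45 mL of complete medium per 9 cm dish and inoculate both strains so that colonies keep free edges. Incubate in darkness at 37 °C with lids on, using no tape, Parafilm or airtight box. Watch for drying. The apparent need for intermediate oxygen restriction is inferred from limited evidence, so run taped and ordinary unsealed plates alongside.

Harvest separate plates at two, four and six weeks. Search the colony perimeter, score its few large cleistothecia separately, and record how common each size class is. Clean, measure and individually crush at least ten, taking care not to count reddish granules as ascospores.

Spores become abundant at four to six weeks while viability falls towards zero, making week four a sensible compromise. Plate at least 100,000 and calculate percentage viability as 100 × colonies / spores plated. Report volume, closure, age and sampling position.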